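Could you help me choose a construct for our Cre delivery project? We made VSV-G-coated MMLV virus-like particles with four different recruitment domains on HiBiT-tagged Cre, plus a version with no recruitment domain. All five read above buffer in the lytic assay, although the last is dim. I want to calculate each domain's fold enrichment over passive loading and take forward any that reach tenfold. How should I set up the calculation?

Your decision rests on the dim sample, because it is the denominator of every ratio. MMLV particles bearing VSV-G can produce light in this assay even when they contain no HiBiT. Buffer and untransfected conditioned medium both miss this contribution. If it makes up most of your passive-loading signal, you will underestimate enrichment and may discard a good domain.

1. Make about three independent preparations with untagged Cre alongside fresh tagged ones, and concentrate them all the same way. This is the essential addition.
2. Determine the particle content of each by p30 ELISA.
3. Run everything undiluted, at 1:10 and at 1:100 on one plate with buffer and HiBiT standards.
4. Subtract buffer and keep the readings in the linear range. For each construct, calculate S = T − U × (Pt/Pu). T and U are the tagged and untagged signals, and Pt and Pu are the corresponding p30 inputs.
5. Scale each untagged preparation to that construct's input and take their standard deviation. Accept S only if it is more than three times that value.
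6. Convert accepted values with the standard curve, divide by p30 input, and then form your ratios.

Should the passive-loading sample fail step 5, describe it as undetected above particle background. You can still rank the detected domains by Cre per unit of p30, but their enrichment can only be given as a lower bound, using the detection limit as the denominator. A construct reading around a hundred times its untagged control will barely change on correction.

Check weak positives with a Cre immunoblot, since background can also replicate well and dilute linearly. Before calling the winner packaged, run protease protection or fractionation with untagged particles in parallel. The source of the background is unsettled, and an internal source would look like protected Cre.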